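Anyone mixing four plasmids in a tube would assume that a cell expressing one expresses them all. Often it doesn't, for reasons still unknown, and counting it as complete understates what fully expressing cells produce.

Likewise, you might expect plasmids electroporated from an adult mouse's brain ventricle to label its sphere-forming stem cells. Almost none get labelled, probably because delivery favours the lining. Both methods cover fewer cells than their users suppose.

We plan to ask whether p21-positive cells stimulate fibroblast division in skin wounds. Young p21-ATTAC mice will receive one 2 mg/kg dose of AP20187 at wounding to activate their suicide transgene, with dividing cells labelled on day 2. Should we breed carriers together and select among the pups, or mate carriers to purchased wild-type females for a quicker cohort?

Again we are counting on a construct to act throughout a population. Cells that survive the drug are our counterparts of the unlabelled stem cells. If they keep stimulating fibroblasts, we will underestimate their influence, and the quicker cross, whose carriers are all heterozygous, invites that error.

Breed carriers together and select homozygotes by genomic qPCR for both drug and vehicle. This dose can delay their wound closure while failing in heterozygotes, probably because one copy makes insufficient caspase. Evidence across labs is inconsistent, so check p21 protein in each skin layer at 24 hours. Because stored mRNA produces that protein within hours, inject shortly before wounding and track closure alongside division through day 3.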